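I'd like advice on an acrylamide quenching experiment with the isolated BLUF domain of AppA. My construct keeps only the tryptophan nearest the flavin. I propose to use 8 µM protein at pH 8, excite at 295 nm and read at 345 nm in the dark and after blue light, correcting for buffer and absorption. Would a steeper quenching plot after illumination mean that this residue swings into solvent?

You cannot conclude that yet. At those wavelengths, this domain fluoresces substantially even after all its tryptophans have been substituted. Your slope would blend that emission with your residue's, and a buffer cuvette contains none of it.

Prepare the tryptophan-free domain and read it at 8 µM under identical conditions, in both light states. Use your original analysis only if its signal above buffer is trivial beside your construct's. Otherwise purify it further. If that removes the signal, give both proteins the extra purification and compare afresh.

If it still emits, measure its fluorescence and 295 nm absorbance between roughly pH 6 and 9, wherever it stays folded. Reversible increases in both would favour the suspected emitter, ionized tyrosine, and make a lower pH worth trying, provided the protein still switches.

For any background left after that, install 7-azatryptophan at your site. With 310 nm excitation and 380 nm detection, the labelled domain gives a clear band and the unlabelled domain gives none. Verify your construct's light response, include an unlabelled sample, and run the acrylamide series at those settings.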